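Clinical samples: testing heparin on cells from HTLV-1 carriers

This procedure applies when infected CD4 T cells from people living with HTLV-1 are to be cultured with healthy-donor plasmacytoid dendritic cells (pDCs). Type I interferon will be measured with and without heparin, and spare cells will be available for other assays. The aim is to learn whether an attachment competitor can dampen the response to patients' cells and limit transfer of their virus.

A quick reading would mistake a change in interferon for a change in viral transfer. With an infected line, 50 U/mL heparin raises interferon and pDC contacts while leaving transmission detectably no different. Its effect with patients' cells is open, so test it as follows.

1. Check the virus form and reagent timing behind any borrowed result, since free virions are a poor guide to infected cells.
2. Titrate heparin against untreated wells within each patient–donor pairing, so that individual differences cancel. Use 20,000 cells of each type and sample at 20–24 hours.
3. Measure transfer to reporter T cells too, because interferon cannot report it. Include the envelope's receptor-binding domain in both assays to check that inhibition is detectable.
4. Challenge pDCs with a TLR7 agonist, with and without heparin. A difference suggests that heparin acts on them directly.
5. Count conjugates separately by imaging flow cytometry, because contact and interferon need not agree.
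6. Report limited transfer only when reporter signal declines. Report blocked sensing only when interferon declines and the agonist response is maintained.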